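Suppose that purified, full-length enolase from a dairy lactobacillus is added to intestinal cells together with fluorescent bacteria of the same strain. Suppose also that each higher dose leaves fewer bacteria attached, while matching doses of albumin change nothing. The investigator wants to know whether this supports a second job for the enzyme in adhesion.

Added protein can block host sites or, by binding both partners, create new attachments. Hence:

Measured adhesion = baseline − blocked attachments + bridged attachments.

When bridging dominates, the assay reverses, as with Lactobacillus plantarum Lp_0018, which raises adhesion to carcinoma cells about ten- to thirtyfold at 10 µg/ml. Removing the bacteria-binding region eliminates that term.

Here, adhesion falls progressively below the albumin baseline, so the assay is running in the intended direction and truncation is unnecessary. Keep full-length enolase, count the inhibition as support for an adhesive role, and move on to deletion and complementation if feasible.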